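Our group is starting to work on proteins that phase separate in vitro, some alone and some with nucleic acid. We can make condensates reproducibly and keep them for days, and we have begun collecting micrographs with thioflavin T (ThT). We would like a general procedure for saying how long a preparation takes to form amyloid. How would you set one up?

Record ThT fluorescence from the whole sample, beginning at mixing, and use the midpoint of its rise as your conversion time. Micrographs can mislead in both directions. Newly made condensates already stain, which invites an early call, and they can remain spherical and apparently no brighter while amyloid accumulates. Even listing brightening as one requirement among several can make you reject a real conversion.

For acquisition, start with 10–20 µM dye in sealed wells at a fixed temperature, with 440 nm excitation, 485 nm emission and four readings an hour. Agitate all samples alike, and check beforehand that preformed fibrils do not saturate the detector.

For controls, subtract the signal of dye plus any nucleic acid. Where possible, add a construct lacking the fibril core that still condenses, and expect its droplets to stain too.

For analysis, select curves that climb well beyond control drift and scale them as f(t) = (F(t) − F0)/(Fplateau − F0), where F0 belongs to the new condensates. Quote the half-time, at f = 0.5, from several independent preparations, without equating it to half the protein being fibrillar. Time each phase of a two-phase curve separately, prolong any run that has not levelled off, and record flat traces as no conversion detected.

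For confirmation, compare negatively stained fresh and aged samples in the electron microscope. Declare conversion when a lasting bulk increase comes with newly formed, unbranched fibrils, whether or not they resist detergent. Adding fibril seeds should shorten the half-time, and fibrils should also appear when you omit the dye.

Your micrographs remain useful as a record of morphology. Constant brightness has only narrow, by-eye support and no established cause, so see whether images track bulk kinetics for each protein. Bulk readings also have limits. They do not locate fibril growth, and weakly staining fibrils call for an electron microscopy time course. Only diffraction or structure determination proves cross-β architecture.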